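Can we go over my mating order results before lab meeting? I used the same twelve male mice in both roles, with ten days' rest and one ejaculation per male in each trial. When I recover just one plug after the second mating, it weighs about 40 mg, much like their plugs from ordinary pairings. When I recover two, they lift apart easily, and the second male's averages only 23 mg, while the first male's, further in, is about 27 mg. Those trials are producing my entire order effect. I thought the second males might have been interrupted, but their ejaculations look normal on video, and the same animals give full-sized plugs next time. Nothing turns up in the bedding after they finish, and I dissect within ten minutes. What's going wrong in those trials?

My best bet is that the second males are ejaculating normally, but you're crediting part of their plug to the first male. Fresh material can set onto a remnant of the first plug, and even a clean split needn't follow the boundary between males. Your 50 mg total would fit a normal 40 mg second plug plus a 10 mg remnant, with 17 mg of the inner piece belonging to the second male. Such mixed inner pieces occur in bank voles, but need confirming in your mice.

The other possibility is that the retained first plug leaves too little room. The excess could come away on his penis or be groomed off and eaten, so clean bedding doesn't exclude loss. Males might also transfer less when they meet an obstruction, which normal behaviour on video wouldn't exclude.

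Before lab meeting, enter both males' plug masses as missing in the two-piece trials, since weighing can't recover their shares. Rerun the comparison accounting for male identity, and report how many trials you excluded. Show those separately as apparent plug retention, with piece weights and totals. Use the ordinary pairings for each male's plug size, as even a lone plug, though usually the second male's, can be two fused together. Rewatch the minutes after ejaculation for grooming and eating, too.

To settle ownership, use strains with distinguishable plug proteins, or feed one male a diet with half its lysine carbon-13 labelled for at least 40 days. Analyse both halves of each piece by mass spectrometry, since composition can vary along it. If the inner piece is all the first male's, randomise females to plug removal or sham handling with the same males, and inspect both animals immediately after ejaculation for loose material. Removal alone won't distinguish these explanations, as all predict a return to 40 mg.

For now, you can say that the apparent order effect comes entirely from trials where ownership is uncertain, so these weights don't show that second males make smaller plugs.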